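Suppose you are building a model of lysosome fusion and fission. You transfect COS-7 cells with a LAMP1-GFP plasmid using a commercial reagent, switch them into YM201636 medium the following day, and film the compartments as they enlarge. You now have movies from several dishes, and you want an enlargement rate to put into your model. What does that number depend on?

The rate reflects the drug that stays dissolved, and YM201636 can precipitate readily where transfection reagent is present. Your one medium switch left residue, perhaps a different amount in every dish. You could end up modelling uneven dosing as biology.

So before you film, wash the cells at least three times. Use warm complete medium without drug, about two millilitres per 35 millimetre dish. Add it gently, rock, aspirate, and never let the cells dry. Your controls get identical handling. Only then do you add inhibitor, diluted in fresh medium, and call that time zero.

How do you know it worked? Swelling alone won't tell you, because a fraction of the dose can cause some. Look for new particles after dosing and before filming, against a transfected vehicle dish. Then ask whether mock-transfected cells vacuolate less than untransfected ones. Either sign means you repeat with more washes.

Remember that this is bench experience, and three is just a working number. An established stable line, with no recent reagent exposure, should not need these washes.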